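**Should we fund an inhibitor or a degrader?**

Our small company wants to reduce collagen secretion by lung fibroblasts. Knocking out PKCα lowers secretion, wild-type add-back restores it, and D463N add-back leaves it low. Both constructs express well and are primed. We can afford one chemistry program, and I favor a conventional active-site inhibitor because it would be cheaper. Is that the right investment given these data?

**Best answer**

Make D463H before you commit the money. Your choice assumes that secretion needs catalysis, but D463N could be failing at a structural job that an inhibitor would leave intact. Despite normal priming, its ATP affinity is down more than three orders of magnitude and its cellular behavior is altered. D463H is equally dead, is down about two orders, and often acts like wild type or a stronger version of it.

Rerun the collagen assay with vector, wild type and both mutants at comparable protein levels. Alongside, measure ATP and ADP binding by microscale thermophoresis, using 50–100 nM labeled full-length protein, 10 mM MgCl₂ and twofold dilutions from millimolar nucleotide. Without saturation, quote only a lower bound on Kd.

If either mutant restores secretion, removing the protein looks more attractive. First check D463H for excess effects at native expression, since it can gain function. If neither does, and one is regulated normally, the inhibitor has better support. Try an existing compound acutely, bearing in mind that ATP competitors also reshape the kinase.

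Experience differs between labs, so see for yourself which mutant follows wild-type turnover after PMA in your fibroblasts.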